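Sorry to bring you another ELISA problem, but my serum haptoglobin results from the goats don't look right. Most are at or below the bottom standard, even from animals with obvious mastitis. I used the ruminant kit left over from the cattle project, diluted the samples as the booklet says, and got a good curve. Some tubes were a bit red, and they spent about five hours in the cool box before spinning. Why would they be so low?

My best bet is that the kit recognises goat haptoglobin poorly. A good curve only shows that it detects its own standard, which is probably bovine. I'd consider these causes, in order:

1. The antibodies cross-react weakly. Ask the manufacturer for goat validation data, and switch to a goat-validated kit if there are none.
2. The dilution is wrong for your samples. Too much puts them below the curve, while too little can cause falsely low readings in a one-step sandwich assay (the hook effect).
3. Haemolysis is interfering. Haemoglobin binds haptoglobin and can lower readings, but that wouldn't explain low results in clear sera. Next time, let blood clot at room temperature, spin within two hours and keep tubes off the ice packs.

Five hours in the cool box is unlikely to have destroyed the haptoglobin.

To separate these on one plate, run clear sera from three mastitic goats and one healthy goat at the booklet dilution and tenfold either side. Include a known high cattle serum, with and without a little goat red cell lysate.

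If the cattle serum works but the goats stay low, suspect cross-reactivity. If the goats come into range, check that they dilute parallel to the standard before trusting the numbers. A drop with lysate implicates haemolysis.

Your fallback is a species-independent haemoglobin-binding assay, such as Tridelta PHASE, using unhaemolysed serum.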